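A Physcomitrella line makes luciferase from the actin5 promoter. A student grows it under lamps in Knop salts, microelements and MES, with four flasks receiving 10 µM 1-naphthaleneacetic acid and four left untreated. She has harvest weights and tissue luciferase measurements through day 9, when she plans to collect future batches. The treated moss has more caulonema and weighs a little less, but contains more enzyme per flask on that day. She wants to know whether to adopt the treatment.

Adopt the auxin treatment. Each gram of tissue holds an amount of enzyme p, so a harvest of fresh weight W yields Y = p × W. Treatment therefore pays whenever its proportional gain in p outweighs the fall in W, as it does here.

Abundant caulonema can mislead when glucose or sucrose induces it, because p may collapse over the following weeks. Her medium contains neither, and she measured the enzyme itself on the intended harvest day. The straightforward reading of her data holds.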